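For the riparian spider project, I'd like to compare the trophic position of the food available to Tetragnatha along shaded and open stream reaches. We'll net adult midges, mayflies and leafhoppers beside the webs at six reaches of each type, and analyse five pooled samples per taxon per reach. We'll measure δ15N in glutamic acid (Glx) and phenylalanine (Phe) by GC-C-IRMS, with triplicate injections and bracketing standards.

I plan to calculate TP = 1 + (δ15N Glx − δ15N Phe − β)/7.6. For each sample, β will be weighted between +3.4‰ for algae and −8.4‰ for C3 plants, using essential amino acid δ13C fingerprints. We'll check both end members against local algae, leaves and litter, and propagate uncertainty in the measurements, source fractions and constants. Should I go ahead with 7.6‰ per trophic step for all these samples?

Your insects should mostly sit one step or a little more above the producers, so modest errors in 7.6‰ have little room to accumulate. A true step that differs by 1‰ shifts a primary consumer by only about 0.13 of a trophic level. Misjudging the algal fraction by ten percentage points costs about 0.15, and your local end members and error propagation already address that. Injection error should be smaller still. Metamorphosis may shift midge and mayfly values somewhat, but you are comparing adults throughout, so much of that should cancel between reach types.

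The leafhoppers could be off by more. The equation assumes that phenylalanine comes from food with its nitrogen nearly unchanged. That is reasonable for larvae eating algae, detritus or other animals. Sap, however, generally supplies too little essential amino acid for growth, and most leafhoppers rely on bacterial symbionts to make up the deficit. Does that call for a different step? It might if sap feeders drew their nitrogen from another source or consistently read at the wrong level. But leafhoppers and their symbionts both live on nitrogen from the host plant, and the conventional equation generally places plant-feeding insects, including sap feeders such as aphids, near 2. The symbiosis alone is no reason to abandon it.

The constant would also need a fresh look if you were estimating the position of Tetragnatha itself, because the spider's own metabolism would then enter the measurement. You are analysing only the insects netted beside its webs, so nothing the spider does with their nitrogen can affect your values.

So yes, go ahead with 7.6‰ for midges, mayflies and leafhoppers, with β weighted by source and the uncertainties propagated as planned. As a routine check, see that the leafhoppers come out as terrestrial feeders near 2, and revisit their source assignment if they don't.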